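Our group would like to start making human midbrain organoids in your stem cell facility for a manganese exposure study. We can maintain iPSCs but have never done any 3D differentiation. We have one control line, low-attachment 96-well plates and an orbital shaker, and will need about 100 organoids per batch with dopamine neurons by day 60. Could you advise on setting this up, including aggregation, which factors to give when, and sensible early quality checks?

I would use floor plate patterning in your 96-well plates, then mature the organoids on the shaker. Run a small pilot first, comparing 0.7, 1.0 and 1.5 µM CHIR99021, because the dose that gives midbrain varies with line and medium.

Start with mycoplasma-free, karyotypically normal iPSCs at 70 to 80% confluence. Dissociate with Accutase and seed 5,000 cells per U-bottom well in 150 µL of iPSC medium with 10 µM Y-27632, then spin at 100 g for three minutes. Two plates per batch will cover losses and checks. Smooth aggregates should form within 48 hours, which is day 0.

Switch to equal parts DMEM/F12 and Neurobasal with 0.5% N2, 1% B27 without vitamin A, and GlutaMAX. Give 10 µM SB431542, 100 nM LDN193189 and CHIR on days 0 to 9, with 100 ng/mL SHH C24II on days 1 to 7 and 1 to 2 µM purmorphamine on days 1 to 16. Stopping purmorphamine early can leave the midbrain marker EN1 low even when FOXA2 is widespread. The benefit is less certain in 3D, so stop it on day 7 in a few pilot wells to check. Add 100 ng/mL FGF8b on days 9 to 16, feeding every two days and at each switch.

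On day 16, use wide-bore tips to move about eight organoids into each well of low-attachment six-well plates, shaking at roughly 80 rpm. Matrigel embedding is optional, and I would skip it for more uniform exposure. Feed three times weekly with Neurobasal/B27 containing 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid and 500 µM dibutyryl cAMP.

Track diameters weekly, and section five organoids per condition on day 16. Aim for at least 70% FOXA2/LMX1A double-positive cells with widespread OTX2 and EN1. Low EN1 despite continued purmorphamine usually calls for more CHIR, and OTX2 loss for less. Expect TH neurons by day 35. If patterning stays patchy, pattern in monolayer and aggregate on day 16.

For the manganese exposure, omit ascorbic acid and use antioxidant-free B27 in all groups, since antioxidants can mask toxicity. Plan on three independent batches.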